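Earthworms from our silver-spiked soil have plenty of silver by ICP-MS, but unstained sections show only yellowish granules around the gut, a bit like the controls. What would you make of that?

Those granules are most likely normal chloragosomes, the yellow-brown granules in the tissue surrounding the gut. That doesn't contradict the ICP-MS, because unstained sections are a poor test for silver. I'd consider three explanations.

1. The silver is present but invisible. It is commonly bound to sulfur-rich proteins or present as tiny sulfide deposits, possibly in that same tissue. Autometallography can grow such deposits into black grains. Try a silver enhancement kit on dewaxed sections for about 10, 20 and 30 minutes, with distilled water rinses and unexposed worms alongside. You could also compare spare sections from both groups before and after 10 to 40 seconds of mercury lamp light through a DAPI filter. UV browns yellowish silver inclusions in fixed fly nephrocytes, but may not in worms, so no change wouldn't rule silver out.
2. Much of the silver was in soil inside the gut. If the worms weren't depurated, keep them on damp filter paper for 48 hours, changing it twice daily so they don't eat their casts, then repeat the ICP-MS. This comes first if you skipped that step.
3. Processing washed out loosely bound silver. Compare with cryosections if enhancement is negative.

The most useful single check is ICP-MS on rinsed gut, with its chloragogenous tissue, and body wall separately from depurated worms. That shows whether the silver is in tissue and where to look.

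Enhancement can also reveal other metal sulfides, so only staining above the controls counts. If it remains ambiguous, laser ablation ICP-MS will map silver directly.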